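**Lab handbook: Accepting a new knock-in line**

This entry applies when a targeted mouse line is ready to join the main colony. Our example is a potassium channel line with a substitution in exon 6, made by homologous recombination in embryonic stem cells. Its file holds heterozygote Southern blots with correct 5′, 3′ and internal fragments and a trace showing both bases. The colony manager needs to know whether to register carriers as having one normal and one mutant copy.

Most people would recheck the band sizes and sign the form. However, a tandem duplication reaching past the diagnostic restriction sites can preserve a normal copy beside the mutant one without changing any size. The other chromosome supplies normal sequence anyway, hiding the addition. Acceptance therefore depends on step 1 or 2.

1. **Breed away the untargeted chromosome.** Produce homozygotes, or cross to a null whose assayed region is absent or distinguishable. Clean replacement leaves no normal band, whereas normal, targeted and null bands together reveal an extra copy. If homozygotes seem to be missing, check dosage before assuming lethality, because duplication makes them resemble heterozygotes.

2. **Count copies by quantitative or digital PCR.** Assay sequence shared by both versions, and calculate 2 × (carrier target/reference) ÷ (wild-type target/reference). Replacement gives two copies at 1:1 normal to mutant. One retained copy gives three at 2:1. Sanger peaks are too rough to separate these.

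3. **Sequence the genome if either result is abnormal.** Prefer a homozygote, because the signal is clearest there: duplication predicts doubled depth and about half mutant reads. Depth boundaries and junction reads give its extent and orientation.

4. **Locate the mutation within any duplication.** Short reads may not distinguish the copies. Pick a rare restriction site unique to the engineered copy, predict the fragments for each arrangement, and run a pulsed-field Southern blot.

5. **Find out what a rearranged allele makes.** Total expression can look normal, so sequence cDNA from homozygous or knock-in/null tissue. Transcripts need not predict protein, so also use a mutation-specific antibody or targeted mass spectrometry with labelled normal and mutant peptides. List other duplicated genes, including intronic ones, because their dosage could affect phenotypes.

Until replacement is supported, enter "mutation present, fragments consistent with correct targeting." Evidence on how often these duplications occur is thin, so test each line.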